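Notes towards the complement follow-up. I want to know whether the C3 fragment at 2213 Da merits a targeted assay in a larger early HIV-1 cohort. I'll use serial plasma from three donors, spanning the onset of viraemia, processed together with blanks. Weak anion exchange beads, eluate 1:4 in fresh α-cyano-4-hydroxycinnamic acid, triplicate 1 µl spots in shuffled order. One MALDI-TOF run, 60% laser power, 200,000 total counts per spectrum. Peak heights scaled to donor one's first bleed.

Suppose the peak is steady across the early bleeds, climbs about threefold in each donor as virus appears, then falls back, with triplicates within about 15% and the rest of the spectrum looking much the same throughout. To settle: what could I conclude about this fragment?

The obvious reading is that the fragment rises transiently as viraemia begins. MALDI peak heights also depend on crystallisation and acquisition, so could the instrument have produced this? It would have to favour this one peak, at the same stage of infection, in all three donors. With one run, fixed settings and shuffled spots, drift has no way to track bleed date. A general sensitivity change would also move other peaks, and 15% scatter is far short of threefold.

The rise therefore stands. The fragment transiently increases in these donors, with threefold a semi-quantitative estimate. It merits a targeted assay to establish its concentration and how commonly it rises.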